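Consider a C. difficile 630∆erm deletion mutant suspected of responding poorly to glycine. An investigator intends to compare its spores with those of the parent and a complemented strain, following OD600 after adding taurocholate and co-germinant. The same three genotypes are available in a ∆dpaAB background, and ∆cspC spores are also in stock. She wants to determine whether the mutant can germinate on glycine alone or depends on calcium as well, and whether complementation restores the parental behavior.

Spores of 630∆erm respond very differently to the omission of calcium and to its removal. With taurocholate and glycine in HEPES/NaCl, they germinate without added calcium, and they do so more slowly even without their calcium dipicolinate store. EGTA nevertheless inhibits them at just 2–10 µM. A chelated "glycine only" condition can therefore suppress parent, mutant and complement alike, concealing the defect. Nor can it demonstrate a need for a calcium signal, because chelation disrupts every process that uses the ion.

The main comparison belongs in ordinary buffer, described as "no added calcium." Use the three ∆dpaAB derivatives, since spores with a store release calcium that stimulates their neighbors. Suspend them in 50 mM HEPES and 100 mM NaCl at pH 7.5, add 0.2% taurocholate and 50 mM glycine, and read at 37°C. Parallel wells with added CaCl2 show whether supplementation improves the mutant's response.

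The signal is small. The store-free parent loses only 10–15% of its OD600 in an hour, and less glycine can hide even that. Include nongerminating ∆cspC spores to account for settling, and check weak or flat traces by SleC cleavage blot or time-lapse microscopy before declaring a defect.

Depletion is a separate experiment that asks whether a trace metal is needed. Titrate EGTA to the lowest dose that largely blocks germination, then compare no addition, EGTA, equimolar CaCl2, and both together. In the store-free parent, 5 µM EGTA gives a large block that equimolar calcium partly reverses, while that calcium alone adds nothing. These doses are known for the parental background, so titrate the new strains too.

Germination in ordinary buffer shows that a strain can dispense with added and stored calcium, although trace calcium may still signal alongside glycine. Assign a defect to the deleted gene when the mutant is impaired in that buffer and complementation restores the response.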